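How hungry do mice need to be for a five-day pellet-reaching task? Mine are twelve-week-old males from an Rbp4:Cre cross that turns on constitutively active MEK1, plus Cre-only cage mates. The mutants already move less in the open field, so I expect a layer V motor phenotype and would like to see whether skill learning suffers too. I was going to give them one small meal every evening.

Skip the evening rations. Rbp4:Cre also turns MEK1 on in liver, enlarging it, and even gentle ongoing restriction can sicken or kill these mutants. After a week of sucrose pellet exposure, habituation and shaping, pull chow from both groups for 2-4 hours before one 5-minute session per day. Try two hours first and otherwise feed freely. Check condition daily, stopping fasts and seeking veterinary advice if illness appears.

Their reduced movement might reflect liver disease, so withhold the layer V claim unless brain-restricted activation reproduces it.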